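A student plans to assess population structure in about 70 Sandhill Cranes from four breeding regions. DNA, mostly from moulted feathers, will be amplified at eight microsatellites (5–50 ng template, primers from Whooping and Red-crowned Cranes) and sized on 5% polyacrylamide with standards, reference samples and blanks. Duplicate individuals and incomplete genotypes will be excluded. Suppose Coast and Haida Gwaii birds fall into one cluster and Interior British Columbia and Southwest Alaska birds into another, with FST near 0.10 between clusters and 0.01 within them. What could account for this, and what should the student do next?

An FST near 0.10 between clusters and 0.01 within them implies moderate separation between two internally well-connected groups. The pattern is not simply one of distance, since Interior British Columbia groups with distant Alaska rather than with the nearby coast.

Primers from other crane species could leave some alleles unamplified, and degraded feather DNA could cause dropout. Both make heterozygotes look homozygous, and null alleles can inflate FST somewhat. However, these cranes are close relatives, the template amounts are reasonable, and incomplete genotypes are excluded, which removes many of the worst extracts. To generate a tenfold contrast, errors would have to be severe at several loci and consistently follow the same pairs of regions. Random dropout would not do that, and null alleles confined to one cluster would themselves reflect genetic divergence. A small shift in the estimate is plausible, but invented clusters are unlikely.

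Relatives sampled near the same nests could also exaggerate structure, even after duplicates are removed. That would tend to make individual regions distinct, however, rather than produce close agreement between separate regions.

The likeliest explanation is therefore real restriction of gene flow between coastal cranes and the Interior and Alaskan birds. Fidelity to breeding areas, different migration routes and wintering grounds where pairs may form, the Coast Mountains, and possibly separate glacial histories could all contribute. The student should confirm that no single locus drives the result, including a routine check for heterozygote deficits within regions, and then test these explanations. Mitochondrial sequences or genome-wide SNPs would help distinguish old isolation from recent drift, sampling intervening areas would locate the boundary, and tracking and body measurements would show whether the clusters differ in migration and form. The result would support considering the coastal birds a separate management unit, although it would not alone establish a subspecies.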